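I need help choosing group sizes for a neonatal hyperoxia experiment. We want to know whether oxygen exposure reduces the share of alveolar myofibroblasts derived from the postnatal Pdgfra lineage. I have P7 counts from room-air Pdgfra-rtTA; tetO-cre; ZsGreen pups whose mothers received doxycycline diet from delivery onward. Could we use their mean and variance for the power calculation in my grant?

Rebuild the baseline before calculating power. Pups probably obtain too little doxycycline by suckling, so your mean may understate the lineage's contribution, and your variance may partly reflect drug intake. Any effect of oxygen on nursing could also masquerade as a change in lineage contribution.

1. Leave pregnant females on standard diet.
2. At P0, before oxygen exposure, give each pup an intraperitoneal injection of 100 mg/kg doxycycline. At 10 mg/mL in sterile saline, this is 10 µL per gram. Use a 30-gauge or finer needle and record leaks.
3. Supply every nursing dam with 625 mg/kg doxycycline diet through P7.
4. In both room air and oxygen, measure the percentage of PDGFRα-positive cells expressing ZsGreen. Confirm that labeling is rare in undosed, genotype-matched pups.
5. Once coverage is good and comparable, calculate group sizes from the new fraction of myofibroblasts labeled, allowing for clustering within litters.

There is no reliable correction factor for your old counts, since the gain from injection is poorly quantified. Scoring coverage in your existing slides will show how far they fall short.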